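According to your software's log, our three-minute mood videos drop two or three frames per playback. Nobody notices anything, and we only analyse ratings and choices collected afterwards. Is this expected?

Yes, that's normal, and it won't affect your results. At 30 frames per second, a three-minute video has 5,400 frames, so you're losing about 0.05% of them. A few drops commonly occur as playback starts or when the computer briefly does something else. They would matter if you were synchronising EEG to particular frames or presenting very brief stimuli, but ratings and choices collected afterwards don't depend on that precision.

Carry on with the same videos and settings, and keep all your participants. It's only worth investigating if the count climbs sharply, playback visibly stutters or the sound drifts out of sync. In that case, close background programs, play the files from the local drive, and try re-encoding them as H.264 at a lower resolution.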